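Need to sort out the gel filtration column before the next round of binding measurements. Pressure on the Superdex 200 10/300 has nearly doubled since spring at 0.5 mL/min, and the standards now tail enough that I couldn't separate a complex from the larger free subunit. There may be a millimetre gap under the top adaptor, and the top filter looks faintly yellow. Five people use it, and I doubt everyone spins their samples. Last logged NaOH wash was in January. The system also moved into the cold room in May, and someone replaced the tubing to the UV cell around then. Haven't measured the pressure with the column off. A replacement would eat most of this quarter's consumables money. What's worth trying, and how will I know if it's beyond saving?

The column is probably saveable. Water is about 1.6 times as viscous at 4°C as at room temperature, so the move explains most of the pressure. The tailing is most likely from the gap, then the new tubing or a dirty filter and bed top.

Check the system first. Replace the column with a union, record the pressure at 0.5 mL/min and inject 100 µL of 1 to 2% acetone, watching 280 nm. High pressure suggests narrow or pinched tubing, while a broad, badly tailing peak suggests wide tubing or a poorly seated fitting. Use a short, squarely cut length of 0.25 to 0.5 mm bore. Then repeat the injection through the column for a baseline plate count and asymmetry.

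Next, replace the top filter and wash with one column volume (24 mL) of 0.5 M NaOH at about 0.2 mL/min, followed immediately by two volumes of water and at least two of buffer, until the pH is back to normal. Lower the adaptor until it just touches the bed, without trapping air, and retest. If it is still fouled, try 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl overnight at room temperature, then repeat the NaOH. Let the column change temperature slowly and use degassed buffer.

Aim for asymmetry of about 0.8 to 1.3 and a plate count approaching 30,000 per metre, or 48,000 for the Increase version, allowing somewhat less in the cold. Your protein standards are the deciding test. Replace the column if cracks or channels persist, the gap keeps reopening, or resolution stays poor after both cleans with good plumbing. Borrow another first, because even a new one struggles with species less than about twofold apart in mass.

Afterwards, run at 0.25 to 0.4 mL/min in the cold with the pressure alarm set, and have everyone spin samples for ten minutes at full speed and log the pressure.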